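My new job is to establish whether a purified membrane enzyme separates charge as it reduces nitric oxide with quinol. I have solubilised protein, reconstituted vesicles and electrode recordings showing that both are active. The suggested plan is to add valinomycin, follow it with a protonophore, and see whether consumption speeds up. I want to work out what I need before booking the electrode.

The plan assumes that the additives touch only the gradient. If valinomycin also inhibits my enzyme, I could lose the very acceleration I am looking for, and it would still be present when the protonophore went in.

So my first session belongs to the solubilised protein, which cannot build a gradient. I will divide its rate with each additive, and with both, by its rate with solvent. I cannot predict the outcome, since little is known about how widespread this sensitivity is.

Whichever protonophore gives a value near 1 goes into fresh vesicles by itself. I need complete, separate traces with and without it. Above roughly 20 µM, NO may hold back the uncoupled sample in particular, so I will calculate uncoupled over coupled rate where both curves cross the same low concentration, probably 5–10 µM.

A repeatable doubling would support charge separation, provided a second donor agrees and a non-electrogenic reductase stays unstimulated. No change would send me to a direct voltage measurement, because the slowest step might simply ignore the gradient.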